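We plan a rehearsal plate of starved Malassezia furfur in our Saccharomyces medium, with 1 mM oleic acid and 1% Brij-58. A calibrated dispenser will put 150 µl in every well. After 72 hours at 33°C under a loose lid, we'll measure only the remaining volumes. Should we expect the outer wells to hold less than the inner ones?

Uneven filling is the obvious worry, but your calibrated dispenser answers it. What catches my eye is a feeding recipe moved between species, since the detergent that serves one can leave another unable to grow. Starved M. furfur does fail on oleic acid in Brij-58, though it grows in Tergitol NP-40, so your wells will probably stay clear.

That misleads only someone who draws a conclusion from growth, however. You're measuring volume, and water escapes faster at a plate's edge whether or not the cells divide.

Run it as written, with the lid and shaking speed you normally use, and compare the perimeter with the centre. Expect the outer wells to hold less, with the corners probably lowest.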